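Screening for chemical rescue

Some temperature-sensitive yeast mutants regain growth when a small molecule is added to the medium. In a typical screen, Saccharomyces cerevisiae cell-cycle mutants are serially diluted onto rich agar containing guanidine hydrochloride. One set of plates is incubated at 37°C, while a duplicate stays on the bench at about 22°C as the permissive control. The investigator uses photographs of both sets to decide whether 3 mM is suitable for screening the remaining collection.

Judge each concentration at the temperature where it will be used. Rejecting any dose that harms the permissive control seems prudent, but guanidine is much more inhibitory in the cold. A 3 mM plate that supports wild type at 30°C or 37°C may yield no isolated colonies at 22°C. The same dose can still rescue a mutant at 37°C.

Prepare a series containing 0, 0.5, 1, 2 and 3 mM. Spot dilutions of wild type and representative mutants at both assay temperatures, since streaks can conceal inhibition. Include wild type at 30°C as a check on the batch. Measure colonies at equal times and again after further incubation.

Score rescue by comparing each mutant with and without drug at 37°C. Move the permissive control to 30°C if the alleles allow it. Otherwise, assess cold sensitivity to the drug at a dose wild type tolerates, comparing treated-to-untreated growth ratios between strains. Poor growth on the bench does not demonstrate a requirement for Hsp104, guanidine's familiar target.

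These precautions rest on qualitative observations in a few laboratory strains, and no temperature threshold is known.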